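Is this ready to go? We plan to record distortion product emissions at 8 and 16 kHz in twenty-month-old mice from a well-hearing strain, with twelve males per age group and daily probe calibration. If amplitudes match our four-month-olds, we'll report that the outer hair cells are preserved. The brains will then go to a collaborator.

Best answer: You're treating a normal end product as proof that everything behind it is present. That fails whenever a portion can do the whole job. Platelets, for instance, look normal after losing much of their pulling force, probably because shape needs little motor activity. Your emissions could be equally uninformative, and "preserved" could describe a badly depleted ear.

Old mice like yours can maintain emissions with about half to three quarters of the outer hair cells lost at those places. The cause is unsettled, but loss can start apically, making your frequencies particularly risky. When you take the brains, fix the cochleae too. Stain whole mounts for actin and myosin VI, count cells per 100 micrometres from apex to base, and compare each place with your young group before claiming preservation.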